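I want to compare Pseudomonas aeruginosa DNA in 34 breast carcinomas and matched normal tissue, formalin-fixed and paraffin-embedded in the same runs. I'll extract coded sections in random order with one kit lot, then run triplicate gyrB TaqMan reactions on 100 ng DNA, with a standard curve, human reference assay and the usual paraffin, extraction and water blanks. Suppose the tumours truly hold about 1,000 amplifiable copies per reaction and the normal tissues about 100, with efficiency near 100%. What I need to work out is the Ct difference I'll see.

In a TaqMan reaction, fluorescence rises as probe is cleaved during copying, and Ct is the cycle at which it crosses a fixed threshold. At 100% efficiency, the product doubles each cycle, so the Ct difference between two samples is the base-2 logarithm of their starting copy ratio.

Formalin fragments and crosslinks DNA, which means that 100 ng from a block contains less usable template than 100 ng from fresh tissue. That could distort a comparison if one tissue type were much more damaged than the other. Here, however, the pairs were processed in the same runs, the human reference assay tracks usable input, and the figures of 1,000 and 100 already refer to amplifiable copies. No further allowance for damage is needed.

The ratio is 1,000/100 = 10, so the difference is log₂(10) = 3.32 cycles. **The tumours will cross the threshold about 3.3 cycles earlier than the normal tissues.**

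Absolute values depend on the assay and threshold. As a rough guide, if one copy corresponds to Ct 37–38, the tumours will appear around 27–28 and the normal tissues around 30–31. The standard curve, with a slope near −3.32, will fix the actual positions. At 95% efficiency, the gap would only widen to about 3.45 cycles.

Both levels are comfortably quantifiable. Random sampling at 100 copies contributes about 10% variation, or roughly 0.15 cycle, and good triplicates usually agree within about 0.3 cycle. Individual patients will scatter more widely, so calculate normal minus tumour Ct for each pair, normalised to the human reference. With comparable reference values, the 34 differences should centre near +3.3 cycles.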